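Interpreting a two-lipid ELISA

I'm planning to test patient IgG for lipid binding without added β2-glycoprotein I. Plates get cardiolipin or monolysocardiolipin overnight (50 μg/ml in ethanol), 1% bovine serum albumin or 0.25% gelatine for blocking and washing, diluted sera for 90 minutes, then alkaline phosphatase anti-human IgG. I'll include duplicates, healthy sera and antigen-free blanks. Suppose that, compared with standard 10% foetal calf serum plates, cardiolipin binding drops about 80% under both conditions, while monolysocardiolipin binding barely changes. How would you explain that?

The standard cardiolipin ELISA relies on calf serum for more than blocking. It supplies β2-glycoprotein I, which gathers on the anionic lipid and is the real target of many patient antibodies. An 80% fall when you remove it fits that dependence. Monolysocardiolipin keeps both phosphates but has one fewer chain and an extra hydroxyl, so it can pack and present epitopes differently.

Could β2-glycoprotein I contaminating your blockers sustain its signal? Some albumin preparations contain traces, but gelatine is an unlikely source of functional protein. Both would have to supply enough to preserve monolysocardiolipin binding fully while allowing cardiolipin binding to collapse. Their agreement makes that a poor explanation.

The patient serum is a more credible source. At roughly 200 μg/ml, it supplies 2–4 μg/ml if diluted 1:50 to 1:100. Your cardiolipin result shows that this supports at most a small part of the usual signal on that lipid. Monolysocardiolipin would have to capture or present it much more efficiently, which is possible but not suggested by their similar charge. Nonspecific IgG sticking after a change of blocker is also unlikely to replace the lost signal so exactly with two different blockers, and your healthy sera and blanks should expose it.

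I would conclude that cardiolipin recognition largely depends on a calf serum cofactor, most likely β2-glycoprotein I, while monolysocardiolipin recognition needs no added cofactor. Provided the healthy sera stay low, the likeliest explanation is a population of patient IgG that binds monolysocardiolipin directly or with much less cofactor dependence. To claim complete independence, test purified IgG on gelatine-blocked plates with and without purified β2-glycoprotein I. I would expect adding it to restore cardiolipin binding and change monolysocardiolipin binding little.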